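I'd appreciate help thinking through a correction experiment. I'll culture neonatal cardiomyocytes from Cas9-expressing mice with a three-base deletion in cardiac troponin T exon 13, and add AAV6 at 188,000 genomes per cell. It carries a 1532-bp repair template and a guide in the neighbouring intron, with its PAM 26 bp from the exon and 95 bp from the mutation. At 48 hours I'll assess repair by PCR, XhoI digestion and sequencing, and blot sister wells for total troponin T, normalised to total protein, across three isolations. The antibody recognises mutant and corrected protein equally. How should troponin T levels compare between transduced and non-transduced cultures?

Let's follow troponin T from gene to band. We start with an allele that can stay uncut, be corrected, or be repaired by end joining. Correction restores one codon without changing the promoter or copy number. The unused template remains mostly episomal and, as a gene fragment, should contribute no full-length protein.

End joining is where we could lose output. The cut lies roughly 20 to 30 bp from the exon, while most indels span only a few bases and would stay in the intron. Longer deletions or captured vector could disrupt the exon or its splicing, as could smaller changes near the branch point if this is the upstream intron. Those transcripts might be degraded or encode unstable protein, but we'd expect them from a minority of alleles.

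Next we reach the protein pool. Most troponin T sits in myofilaments and turns over with a half-life of a few days. AAV must enter, uncoat and express its guide before cutting starts, so much of what we harvest was made before editing or from existing RNA. As a rough calculation, if 20% of alleles failed and 25% of the pool were replaced afterwards, we'd lose 5%. A clearly visible 25% drop would require nearly every allele to fail. Cells also degrade surplus unassembled troponin, which further buffers a modest fall in synthesis.

Finally we extract and blot. A mild lysis could leave myofilaments in the pellet, so we use SDS-containing buffer. Both forms then run together and bind antibody equally. Normalising to total protein handles cell loss, unless myocytes are lost preferentially to fibroblasts, and substantial selective loss is unlikely at this dose over two days.

We should expect essentially equal troponin T levels in transduced and non-transduced cultures. Evidence of correction will come from XhoI digestion and sequencing, using a primer outside the template so that we read the chromosome.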